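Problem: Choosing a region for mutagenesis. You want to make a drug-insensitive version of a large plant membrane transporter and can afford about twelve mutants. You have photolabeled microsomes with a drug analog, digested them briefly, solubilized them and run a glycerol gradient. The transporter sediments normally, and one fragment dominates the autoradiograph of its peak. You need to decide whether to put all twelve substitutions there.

Action: Account for the label outside the peak before ordering primers. The brightest retained fragment may be a minor contact if a more heavily labeled domain came off in detergent. Sedimentation varies roughly as mass to the two-thirds power, so a transporter missing a tenth of its mass slows by only about 7%. Support for this kind of loss is limited, but the following checks will test it in your sample.

1. Prepare parallel gradients of undigested microsomes and of digests labeled with and without excess drug.

2. Detect label and total protein on gels of all fractions and the pellet. Do not rely on an antibody, which follows only the pieces it recognizes.

3. Identify each competable band by mass spectrometry or N-terminal sequencing, including those near the top. This step matters most, because a transporter fragment can lie among unrelated drug-binding proteins and be dismissed with them.

4. Measure each fragment where it sediments. Its labeling per unit mass is label/stain without drug minus label/stain with drug.

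5. Calculate shares separately by adding each fragment's competable signal across the gradient, adjusted for the portion loaded. Multiply peak-only shares by (1 − f), where f is the fraction of transporter label in detached regions. If f is unknown, your ranking applies only within the peak.

6. Compare the sum with label in undigested transporter. Also run an unfractionated digest of labeled, purified transporter. Labeled bands missing from your peak point to shedding, although purification can itself change the pattern.

7. Align labeled and unlabeled fragments, keeping precursors with their products. Use unlabeled overlaps to narrow the candidates, allowing margins around ends estimated from gels.

Distribute the mutants among the confirmed regions, including any that detached. Do not choose by brightness alone, since it also reflects crosslinking efficiency and distant segments may share a pocket. Test the mutants with a binding assay.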